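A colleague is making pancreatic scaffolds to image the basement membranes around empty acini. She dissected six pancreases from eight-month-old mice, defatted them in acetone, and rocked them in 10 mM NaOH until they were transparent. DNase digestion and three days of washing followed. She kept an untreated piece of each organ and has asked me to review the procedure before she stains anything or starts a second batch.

Taking fresh tissue straight through solvent and alkali is the usual approach, and its weakness appears in embryonic or newborn pancreas. That immature matrix probably relies on its cells for support, so even brief, dilute NaOH can leave it dense and collapsed, with broken basement membranes. Such tissue needs stabilizing before extraction, with 5 minutes in 5 mM of the carbodiimide crosslinker EDC.

Her mice, however, were eight months old. Crosslinking already matters less by two weeks after birth, and these animals had fully mature matrix. Adding EDC would address a weakness her tissue does not have, and too much could attach cell-surface proteins to the scaffold.

My review is that her procedure is appropriate. She should stain the scaffolds beside the untreated pieces, looking for open acinar and ductal spaces outlined by continuous laminin and collagen IV. She should also confirm that nuclei, cytoplasm and E-cadherin are gone. With those routine checks in place, she can prepare the second batch exactly as she did the first.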